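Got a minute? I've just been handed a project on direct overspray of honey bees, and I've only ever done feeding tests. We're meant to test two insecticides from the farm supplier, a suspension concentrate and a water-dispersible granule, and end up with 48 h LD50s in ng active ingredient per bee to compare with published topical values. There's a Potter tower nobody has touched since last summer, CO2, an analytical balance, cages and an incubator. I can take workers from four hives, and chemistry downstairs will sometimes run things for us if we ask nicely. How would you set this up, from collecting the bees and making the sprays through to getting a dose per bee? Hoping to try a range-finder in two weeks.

Spray batches in the tower and measure the dose retained on the bees. First clean, level and calibrate it to about 2 mg/cm² (200 L/ha). Book chemistry to assay both products and your sprays, since content can differ from the label and calibration won't reveal that.

Collect workers from honey frames, ten per cage, balancing hives across treatments. Mix products in water by measured content, keep them stirred, and range-find in tenfold steps. Then use five doses with four cages each, plus water controls and dimethoate. Anaesthetise briefly with CO2, spray, and transfer to clean cages at 25°C with 50% sucrose. Score at 4, 24 and 48 hours, requiring control mortality of 10% or less.

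Freeze extra bees immediately after spraying each concentration for chemistry to measure ng per bee. Failing that, use a dye tracer, since evaporation makes weighing bees unreliable, or roughly estimate ng/bee as 10 × spray concentration (g/L) × deposit (L/ha) × 1.05 cm² of exposed area. Without assays, report these doses as nominal. Published values usually involve acetone droplets, so include a topical comparison.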